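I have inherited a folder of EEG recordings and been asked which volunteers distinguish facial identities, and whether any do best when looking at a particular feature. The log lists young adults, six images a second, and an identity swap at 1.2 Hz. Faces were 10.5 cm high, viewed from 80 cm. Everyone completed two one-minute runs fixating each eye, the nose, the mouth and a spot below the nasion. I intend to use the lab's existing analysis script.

My first question is whether the stimuli allowed a decent identity response. With faces around 3°, it becomes so faint that most people drop below threshold somewhere, and comparing their fixation positions is unsafe. Here the height is 2 × arctan(10.5/160), or about 7.5°. Detection has leveled off by about 6.7°, so that concern does not apply. I can run the ordinary analysis.

I expect something like 85–90% of individual tests to pass. Taking that to the fifth power gives a conservative forecast of about half the volunteers passing everywhere, and somewhat more would be unsurprising.

I will start with the 6 Hz peak, purely to confirm visual synchronization. Then I will pick the 1.2 Hz harmonics from the group spectrum, skipping multiples of 6 Hz. For every volunteer and position, I will cut out segments centered on those harmonics, sum them and pool the occipitotemporal electrodes.

My noise estimate will come from about 20 bins around the target, leaving out those touching it and the two most extreme. Target amplitude minus noise mean gives me the baseline-corrected amplitude. Dividing that by the noise SD gives z, which must exceed 1.64.

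Once I have tabulated detection and seen that most people pass throughout, I can turn to preferences. I will find each person's median across the five corrected amplitudes, then multiply their median absolute deviation by 1.4826 to scale it. Any position more than 2.5 of those units above the median gets flagged.

As usual, I will ask for repeat recordings before calling a flag a stable preference, and for retests at other positions before calling anyone weak. I will not presume that the spot below the nasion wins, since support for that is slim. Nothing here requires new stimuli, so I am going ahead with the script.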